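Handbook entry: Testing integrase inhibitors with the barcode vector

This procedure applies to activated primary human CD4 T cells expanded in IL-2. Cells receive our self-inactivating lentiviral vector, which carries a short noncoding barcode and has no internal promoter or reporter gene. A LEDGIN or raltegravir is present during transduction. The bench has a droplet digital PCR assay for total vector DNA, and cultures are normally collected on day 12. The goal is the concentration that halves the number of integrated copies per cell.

Use the normal day 12 collection. A late harvest can mislead when cells expressing a provirus are outgrown and a drug silences the proviruses that remain, because treated cultures then keep copies that controls lose. This vector has inactivated LTRs and no expression cassette. There is no expression burden for the drug to relieve, so waiting simply removes unintegrated DNA.

1. Divide one batch of activated cells among vehicle and the dose series, in replicate. A shared batch keeps differences in activation from looking like drug effects.
2. Add the same amount of nuclease-treated vector to each well. The treatment reduces carried-over plasmid, which the PCR could otherwise count.
3. Include untransduced cells and a fully inhibitory raltegravir dose. The first gives assay background, and the second shows how much signal remains when integration is largely blocked.
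4. Wash out the inoculum on the same schedule in all wells, and maintain each drug concentration through the first three days. This covers the period when most integration occurs.
5. Feed and split the cultures until day 12, recording counts and viability. Continued division is what dilutes unintegrated DNA, so flag any dose that stalls growth.
6. Extract genomic DNA and measure the vector alongside a single-copy autosomal gene. Calculate copies per cell as 2 × vector copies / reference copies, because each diploid cell has two copies of the reference.
7. Confirm that the fully inhibited control is near background. If it is well above, check for residual plasmid or episomes before interpreting the other wells.
8. Divide each value by the same donor's vehicle value and fit a four-parameter curve against log concentration. Fit donors separately, since their transduction efficiencies differ.

Report the fitted IC50 as inhibition of integration. This vector needs no additional early sample or correction for selective loss.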